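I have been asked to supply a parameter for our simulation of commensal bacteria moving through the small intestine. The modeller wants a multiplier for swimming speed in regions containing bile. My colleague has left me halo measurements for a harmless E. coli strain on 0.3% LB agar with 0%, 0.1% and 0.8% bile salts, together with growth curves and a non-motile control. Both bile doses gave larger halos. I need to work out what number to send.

Ordinarily I would divide the expansion rate on bile by the control rate, but that assumes the gels are equivalent. Bile salts can soften 0.3% agar at either of these doses. I could end up building a property of our plates into every simulated cell, even giving a speed boost to cells that actually slow down. The growth curves say nothing about firmness, and non-motile cells might stay put in either gel.

I cannot apply a correction, because the evidence for softening is qualitative and rests on one bile preparation. I need new measurements.

The model needs swimming speed, so filming matters most. I will grow and keep independent cultures in broth at each dose, record the motile fraction, and calculate speed as path length divided by time. Mean speed with bile divided by mean speed without it will be my multiplier, which I will send with its uncertainty.

To interpret the plates, I will take some reasoned, though unvalidated, precautions. I will pour each bile dose with 3.0, 3.5, 4.0 and 4.5 g agar per litre. Before inoculating, I will compare these with the bile-free 0.3% control by how far identical small beads sink in a fixed time at assay temperature. If our bile leaves firmness unchanged, the recipe can stay. Otherwise I will choose the nearest firmness match. Matching halos would cancel the very effect I want. Since pores may still differ, I will also run neighbouring agar concentrations with and without bile.

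Separately, I will gently wash mid-log cells grown with and without bile, put them straight onto identical bile-free plates, and measure early. That avoids unequal gels, although a short-lived response could disappear before I see it.

Finally, I will plot expansion rate against firmness. One shared curve would mean softening could explain the halos. Separation at similar firmness, with similar growth and supporting films, would favour a cellular response.

For today, I will tell the modeller that spreading increased, the cause is unresolved, and the multiplier must wait.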